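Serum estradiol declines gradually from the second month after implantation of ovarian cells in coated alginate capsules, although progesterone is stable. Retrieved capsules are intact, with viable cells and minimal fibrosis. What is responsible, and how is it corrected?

If the capsules were gelled with calcium, suspect the gel first. Estradiol can fade while the cells survive and progesterone holds, possibly through calcification, and gelling with strontium chloride may prevent it. The mechanism is unproven, and some calcium implants keep working for unknown reasons, so check yours. Stain undecalcified explants with von Kossa, pilot a strontium concentration, and compare otherwise identical calcium and strontium capsules. Mineral and falling estradiol with calcium alone would implicate the gel.

Intact capsules, viable cells and minimal fibrosis argue against rejection, rupture or severe hypoxia. If you didn't use calcium, both groups decline or progesterone rises, there are three other possibilities to separate.

1. The granulosa cells have luteinized and lost aromatase activity. Use cells from immature follicles, avoid hCG priming, and minimize culture time and serum exposure, which encourage luteinization. Keep granulosa cells in the core with theca cells around them. Adding bone marrow stromal cells is worth testing, as they may help sustain estradiol output.
2. The theca cells are supplying too little androgen for conversion to estradiol. Use a fresher preparation or a higher proportion of theca cells, and confirm androstenedione production before encapsulation.
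3. Gonadotropin stimulation has fallen because graft hormones are suppressing FSH and LH. Measure both in stored serum. If they are low and the uterus remains well maintained, this may be normal feedback, but a fading graft can look the same.

The quickest test for these is to culture retrieved and freshly made capsules for 48 hours with no addition, LH, FSH, or about 100 nM androstenedione with and without FSH, then compare estradiol per viable cell. Poor output despite androstenedione and FSH indicates a granulosa defect. Rescue by androstenedione but not LH implicates the theca cells, while rescue by gonadotropins alone suggests inadequate stimulation. In fixed capsules, enlarged granulosa cells with weak aromatase and strong StAR or CYP11A1 staining support luteinization.

Follow any revised construct with weekly estradiol for at least 90 days, because a short study will miss the decline, and track the ratio of estradiol to progesterone in each animal. Established calcification or luteinization is unlikely to reverse, so the fallback is to replace the graft.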